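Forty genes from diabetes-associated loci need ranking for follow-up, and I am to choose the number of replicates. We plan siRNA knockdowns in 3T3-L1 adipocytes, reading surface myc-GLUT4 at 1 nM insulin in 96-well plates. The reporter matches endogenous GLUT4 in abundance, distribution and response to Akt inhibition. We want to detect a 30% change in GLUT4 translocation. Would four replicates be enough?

Any power calculation I do will assume that a change in the thing we care about appears at full size in the thing we measure. That link has been checked for an inhibitor, but not for gene depletion. If it fails, replication just gives a more precise estimate of the wrong quantity.

Here I would be assuming that a 30% change in native GLUT4 means 30% in myc staining. Yet an apparently faithful GLUT4 reporter can show only a small fraction of a knockdown's effect. The reason is unknown, and the evidence comes from one construct, so ours may be better. If it isn't, important genes will sink down our ranking. Agreement can be so erratic that no correction factor would restore the order.

So the replicate number has to wait for a pilot. I'll transfect parental and reporter adipocytes with siRNAs against about ten established regulators, confirm similar depletion, and stimulate with 0, 1 and 100 nM insulin. I'll stain endogenous GLUT4 in the parental cells, myc in the reporter cells and transferrin receptor in both, dividing each signal by its non-targeting control. If the GLUT4 responses agree, with a slope near one and no excess scatter, I'll calculate replicates from the pilot's variance. If only the receptor agrees, I'll size and run the experiment in parental cells. Either way, a strong genetic candidate gets retested there before we demote it.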